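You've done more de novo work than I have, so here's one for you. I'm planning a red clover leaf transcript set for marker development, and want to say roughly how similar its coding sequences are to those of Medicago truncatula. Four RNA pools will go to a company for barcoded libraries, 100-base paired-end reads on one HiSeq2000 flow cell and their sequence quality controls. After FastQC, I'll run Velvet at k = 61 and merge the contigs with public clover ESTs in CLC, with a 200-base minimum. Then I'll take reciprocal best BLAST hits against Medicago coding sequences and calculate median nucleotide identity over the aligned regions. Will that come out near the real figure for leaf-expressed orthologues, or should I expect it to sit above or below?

I'd expect it to come out near the real figure, probably within a percentage point or two as a rough guess, which is fine for what you want to say.

My first thought is whether adaptor sequence could get into the contigs, since you don't list a trimming step and FastQC only reports problems. But a 100-base read only runs into adaptor when the insert is shorter than that, which is usually a small minority, and heavy contamination would show in the company's checks or yours. Suppose some gets assembled anyway. It would mostly sit at contig ends, and it has no counterpart in the Medicago gene, so BLAST's local alignment would stop short of it. To shift your median appreciably, it would have to lie inside the aligned regions of a good share of thousands of genes. I can't see that happening.

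Then I ask which genes get counted. Reciprocal best hits favour conserved sequences, and well-expressed genes, which assemble best, tend to evolve more slowly. That nudges the figure upwards. Still, clover and Medicago are close relatives, with coding identity of very roughly 90%, so the great majority of orthologues should align over most of their assembled coding length. The occasional paralogue pairing pushes the other way, and a median barely notices it. Sequencing errors are largely outvoted during assembly, and whichever clover allele ends up in a contig will be about equally distant from Medicago.

So I'd go ahead as planned, using ordinary blastn settings suited to comparisons between species. Report the median, interquartile range and number of pairs, and describe it as nucleotide identity across the aligned coding regions of putative orthologues.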